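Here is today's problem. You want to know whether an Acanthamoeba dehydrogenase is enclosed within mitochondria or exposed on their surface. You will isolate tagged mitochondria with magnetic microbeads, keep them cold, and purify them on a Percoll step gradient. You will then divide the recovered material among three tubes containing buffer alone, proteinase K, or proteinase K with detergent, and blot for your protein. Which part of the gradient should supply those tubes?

Some of you will see beads and proteinase K together and reach for the lower interface. You are remembering something real. When bead-purified Acanthamoeba mitochondria are briefly digested and then loaded on isotonic Percoll, their main band forms at 35%/50%, a step denser than usual, although both membranes look intact in the electron microscope. For that experiment you need the 50% layer underneath, and you plan to collect just above it.

But look at the order of events today. What is in the centrifuge? Cold mitochondria that have never met the enzyme. A digestion at three o'clock cannot change where they banded at noon. Nor do the beads alter your choice, because untreated mitochondria reach the same interface with or without them.

So run the ordinary purification. Put 2 mL of 50% Percoll in the tube, follow it with 2 mL of 35%, and finish with 4 mL of 25%, making each layer 0.28 M in sucrose. Load your cold sample. Spin for an hour at about 42,000 g and 4 °C, using a swinging-bucket rotor. Hold the tube up and find the band, which you expect between the 25% and 35% layers, and draw off about 2 mL.

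Next, wash the mitochondria in cold isotonic buffer to remove Percoll and any protease inhibitors. Divide them equally among your three tubes, incubate, stop the protease with PMSF, and run the blot. A protein that survives protease alone but disappears when detergent is present was being shielded by a membrane. One that disappears without detergent was accessible.

None of those tubes goes back on a gradient, so their density after digestion never enters into the problem. Take your mitochondria from 25%/35%, just as you normally would.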